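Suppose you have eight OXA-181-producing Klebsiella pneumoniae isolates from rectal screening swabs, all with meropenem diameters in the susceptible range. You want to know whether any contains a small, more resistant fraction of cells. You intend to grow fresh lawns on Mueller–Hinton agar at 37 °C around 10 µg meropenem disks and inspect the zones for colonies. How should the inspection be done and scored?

Start with what the eye detects. A surviving cell registers only after it has multiplied into a visible colony. Call that moment T. A clear zone at time t therefore means either that no colony will form or that T is greater than t.

For OXA-181 producers, T can lie between 20 and 40 hours, even when the diameter is susceptible. It follows that a clear zone at 20 hours is undetermined. Photograph it, reincubate the same plate and look again at 40 hours. Since no upper limit on T is established, continued clearness earns only the term screen-negative. Diameters must still be taken at the standard time, for which breakpoints hold.

Next consider what a colony implies. Late growth requires avibactam-sensitive beta-lactamase activity, but that fits both rare resistant cells and ordinary survivors regrowing after local drug destruction. Carry a susceptible control through all 40 hours, and repeat the run if it grows in its zone. A clear control argues against spontaneous decay alone, yet says nothing about what your isolate's enzyme does.

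Hence score late colonies as presumptively positive. Before claiming a resistant fraction, confirm their species and promptly test whether their minimum inhibitory concentrations clearly exceed the parent's.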